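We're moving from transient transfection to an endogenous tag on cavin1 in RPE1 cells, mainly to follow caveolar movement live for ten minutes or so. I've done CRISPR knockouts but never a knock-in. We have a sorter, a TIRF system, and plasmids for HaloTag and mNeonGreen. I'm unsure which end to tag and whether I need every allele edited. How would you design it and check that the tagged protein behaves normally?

I'd put HaloTag on the C terminus, where cavin1 fusions are well established, with a flexible linker of about ten residues. With JF646 or JFX650, it should outlast mNeonGreen over ten minutes. Choose mNeonGreen if you'd rather skip labeling or need Halo for another protein.

You don't need both alleles edited, since each caveola carries dozens of cavin1 molecules. Homozygous clones are brighter and provide a stricter test of function.

Pick two or three guides cutting within about 10 to 15 bp of the stop codon. Build a donor with 500 to 800 bp arms, removing the stop and disrupting the guide site, and electroporate it with Cas9 RNP. Knock-in is inefficient in RPE1, so add a DNA-PK inhibitor for 24 hours. Avoid puromycin selection, as hTERT RPE1 is often already resistant. After seven to ten days, label and sort single cells into conditioned medium, gating against labeled parental cells, and freeze the positive pool.

Sequence both junctions and any untagged allele, which often carries an indel. Blot for fusion size and near-parental cavin1 and caveolin1 levels, then confirm colocalization with caveolin1 and normal caveolin1 spot density. Keep two or three clones that agree.

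For imaging, start with 100 nM dye for 30 minutes, wash well, and record one frame per second at 37°C, going faster for brief events.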